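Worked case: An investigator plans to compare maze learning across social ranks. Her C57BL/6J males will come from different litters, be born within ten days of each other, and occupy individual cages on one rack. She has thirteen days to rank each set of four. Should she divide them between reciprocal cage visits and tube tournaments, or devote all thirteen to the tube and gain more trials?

An advantage for older males can be dismissed, given the narrow spread of birth dates. More important is that the second option repeats a measurement on something that may not yet exist. Replication sharpens an estimate of an established relationship, but passing encounters probably contribute little to establishing one.

For these unfamiliar males, the first week of tube results could consist largely of shifting winners. They might settle in the second, but that is unknown. Pooling the trials would nevertheless produce a tidy table, and a flat relation with maze scores could be misread as evidence that rank is irrelevant to learning.

She should divide the time, because ranks can stabilize once males have faced each other on home territory. Six days accommodate twelve resident-intruder encounters of 30 to 60 minutes, covering each pair in both cages. The useful predictor from these is relative defensiveness, rather than attack counts or body mass. Seven days then remain for two tube round robins daily. Since laboratories have obtained conflicting results, she should check stability against random simulations, and admit to the maze only sets whose order persists through four round robins.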